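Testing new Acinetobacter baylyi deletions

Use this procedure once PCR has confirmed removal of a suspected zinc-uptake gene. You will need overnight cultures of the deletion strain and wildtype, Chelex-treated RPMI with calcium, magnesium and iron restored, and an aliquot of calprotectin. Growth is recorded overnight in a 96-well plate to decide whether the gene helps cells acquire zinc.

Run the main series with 25 µM final manganese and no added zinc.

1. Pilot manganese tolerance and timing, because results vary between laboratories.
2. Supplement before dosing. Calprotectin also removes manganese, and that shortage can suppress wildtype enough to conceal the mutant's defect.
3. Apply 0–400 µg/mL calprotectin. This binds at most about 17 µM manganese, leaving zinc as the limiting metal.
4. Compare 10–12 hour growth, normalized to matching calprotectin-free wells. Impaired uptake should produce a mutant deficit that disappears in parallel wells given 25 µM zinc.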